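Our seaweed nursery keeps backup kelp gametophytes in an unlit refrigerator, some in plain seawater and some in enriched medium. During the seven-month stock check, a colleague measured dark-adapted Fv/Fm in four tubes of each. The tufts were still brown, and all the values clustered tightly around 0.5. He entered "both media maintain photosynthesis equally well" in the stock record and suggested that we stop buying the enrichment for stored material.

The natural first move is to test for a difference in Fv/Fm and, finding none, choose the cheaper medium. Yet long-stored algae can return that value with either working or undetectable electron transport, so the media could differ greatly, or both could have failed. Brown pigment and close replicates cannot settle this, and how readily it happens in kelp needs testing directly.

Have him follow each dark reading with a rapid light curve, including growing gametophytes as a reference. Use 20-second increments spanning the irradiances that saturate the reference, which will be modest for such shade-adapted material. Relative transport, rETR, is half the product of irradiance E and the yield in the light, (Fm′ − F)/Fm′. Where tubes respond, fit rETR = E/(aE² + bE + c) and compare the media by the maximum, 1/(b + 2√(ac)).

List unresponsive tubes as having no detectable transport, once the reference and a filtered seawater blank have verified the instrument. Give them a week or more in growth conditions, with repeated curves, before discarding any. Meanwhile, amend the record to "variable fluorescence retained in both media; activity not yet tested".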